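Dear student,

Anyone sorting heart-lining cells from a stem-cell culture designed to make them would expect the surface markers CD31 and CD144 to deliver just those cells. But blood-vessel cells carry both markers too, and their genes end up attributed to heart lining. A selection rule takes everything that satisfies it, whatever we had in mind. That brings me to your plan.

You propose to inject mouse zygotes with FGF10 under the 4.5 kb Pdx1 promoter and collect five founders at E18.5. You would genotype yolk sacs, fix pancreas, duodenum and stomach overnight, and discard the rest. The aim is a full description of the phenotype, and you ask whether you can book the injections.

Your promoter is a selection rule too, and it will operate in any cell able to use it, including cells missing from the published map. Your counterpart of the vessel cells is early lung, which has faint PDX1 around E12.5 and normally none detectable by E14.5. Your full description could omit a badly malformed organ.

A sorter can add another marker to reject unwanted cells, but you must go and find yours. FGF10 can make that fleeting expression last, probably by maintaining the progenitors responsible. Expect abnormal lungs in about half of founders, though the estimate is rough. Before booking, add lung to every dissection. Look for enlarged lobes and widely spaced terminal branches, and confirm local transgene RNA against nontransgenic littermates. Please sample and record every lobe separately, because sometimes only one is affected.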